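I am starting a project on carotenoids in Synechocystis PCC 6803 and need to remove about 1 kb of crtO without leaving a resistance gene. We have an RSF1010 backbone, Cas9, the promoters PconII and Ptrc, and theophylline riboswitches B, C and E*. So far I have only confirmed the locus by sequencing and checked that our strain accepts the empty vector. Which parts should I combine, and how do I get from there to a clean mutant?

Use Ptrc with riboswitch B. Leaky Cas9 kills transformants, which makes the weakest parts look safest, but induced Cas9 has to edit roughly twenty chromosome copies. PconII designs tend to fall short of that. Riboswitch C is weak yet leaky, while E* is stronger than B but leaks more.

1. Assemble Ptrc, its 5′ untranslated region, the constant region preceding the switch, riboswitch B and untagged Cas9, in that order. Copy the leader too, since its contribution has not been separated from the promoter's. You need neither LacI nor IPTG.
2. Add a crtO guide and a deletion donor with arms of about 350 bp.
3. Add PnrsB driving LVA-tagged MazF, because RSF1010 persists without selection. The tag limits premature toxicity, and the chromosome supplies the nickel regulators.
4. Select transformants without inducer, alongside a control lacking Cas9 expression.
5. Suspend three fresh colonies separately to an OD730 of 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline. A higher dose is likely to cost survivors without improving editing.
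6. After 10–14 days, screen green, unbleached colonies by PCR for loss of the wild-type allele. Restreak mixed colonies on inducer.
7. Cure on nickel and check several colonies, expecting roughly a quarter to three quarters to lose the plasmid.

The design has been tried at few loci, so check yours against the control. You want plentiful uninduced transformants, heavy killing on induction and edited survivors. Compare constructs by yield, which is the fraction surviving multiplied by the fraction of survivors edited.

Few transformants suggest leak, while little killing suggests weak cutting or escape mutations. Try a new guide first. If its position is fixed, try LVA-tagged Cas9 for an overly strong guide, or E* with Ptrc weakened by the BBa_J23104 −10 box for a weak one.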